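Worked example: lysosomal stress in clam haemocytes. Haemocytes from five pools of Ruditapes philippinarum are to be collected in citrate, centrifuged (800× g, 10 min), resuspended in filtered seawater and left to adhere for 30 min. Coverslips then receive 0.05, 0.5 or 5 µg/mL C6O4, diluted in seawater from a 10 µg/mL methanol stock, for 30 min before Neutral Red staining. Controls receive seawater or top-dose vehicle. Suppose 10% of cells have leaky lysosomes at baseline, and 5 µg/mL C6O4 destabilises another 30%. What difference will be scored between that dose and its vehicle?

Follow a haemocyte through your protocol. Citrate, centrifugation and resuspension cause some stress, but after 30 minutes in seawater it should be attached and spreading. Your 10% baseline suggests that this handling is tolerable.

Then the top dose arrives. Making 5 µg/mL from a 10 µg/mL stock is a twofold dilution, so the cell is suddenly in 50% methanol, roughly 12 M, with half its usual salt. Within seconds to minutes, methanol enters, membranes become permeable and proteins begin to denature. The lysosomal proton gradient collapses. After 30 minutes the cell is dead and partly fixed, or has detached. When Neutral Red arrives, there is no acidic compartment left to trap it.

A cell in the matched vehicle suffers the same fate. For your extra 30% to appear, a substantial share of cells would have to retain intact lysosomes in that solvent, which is implausible. Even the middle dose carries 5% methanol, enough to confound a lysosomal assay, while the lowest carries 0.5%.

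You should therefore score essentially no difference between the top dose and its vehicle, instead of 40% versus 10%. Both will look nearly 100% destabilised, or be unstained and unscorable, while the seawater control stays near 10%. This would say nothing about the toxicity of C6O4. Use a stock of about 5 mg/mL and match methanol at 0.1% across doses, or prepare an aqueous stock, and confirm viability before scoring.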